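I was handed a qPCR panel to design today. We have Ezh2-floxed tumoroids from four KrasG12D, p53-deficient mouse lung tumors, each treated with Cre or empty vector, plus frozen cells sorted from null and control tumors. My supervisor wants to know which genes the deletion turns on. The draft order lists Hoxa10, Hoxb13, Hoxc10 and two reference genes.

That draft could give me three blank assays from a perfect knockout. Those targets suit cells on plastic. In tumoroids of this type, leftover H3K27me3 sits at Hox, Sox and Nkx promoters, so I expect no Hox expression in either genotype. The tumors should be Hox-negative too.

I will build the panel around lung-lineage genes, beginning with Foxp2. Since this expectation comes from a single model, I will keep one Hox assay to check it, with embryo cDNA to show that the primers work. If my samples do not amplify, I will write "unexpressed" and calculate no fold change. Proof of deletion will come from EZH2 and total H3K27me3 blots.

I need separate null-to-control comparisons for tumoroids and sorted cells, and another if we add monolayers, since combining formats could cancel opposite responses. For genes that rise in both tumoroids and tumors, I will ask whether tumoroid H3K27me3 drops by half or more. Then I will add EZH2 back. A methylation-dependent target should be repressed by the active enzyme and unaffected by a catalytically dead version.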